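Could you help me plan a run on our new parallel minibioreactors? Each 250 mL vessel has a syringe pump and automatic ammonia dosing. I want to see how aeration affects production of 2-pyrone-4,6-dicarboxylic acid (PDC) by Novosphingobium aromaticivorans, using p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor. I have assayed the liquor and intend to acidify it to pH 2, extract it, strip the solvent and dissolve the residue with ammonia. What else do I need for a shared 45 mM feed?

Change the workup first, or every vessel may be inhibited whatever its aeration. Your residue will probably contain other acids, and neutralizing them all can take around four moles of ammonia per mole of pHBA. Your feed would then hold about 180 mM ammonium, while this organism starts to struggle at roughly 100 mM. A pHBA assay would give no warning.

1. Bring the liquor only to pH 5.5, then shake it with two successive equal volumes of ethyl acetate. This should leave stronger acids behind. Try an aliquot first, because good recovery is supported only for slurry previously held at pH 2 and 121 °C for one hour.
2. Transfer the pHBA from the solvent into plain water. Allow about twenty washes of 200 mL for 1.6 L, adding ethyl acetate so that at least 500 mL remains. Assay the washes to find the endpoint. The color should stay in the solvent.
3. Reduce the combined washes on a rotary evaporator until pHBA is about 75 mM.
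4. Neutralize with ammonium hydroxide, as sodium is harder on the cells.
5. Determine R, the moles of ammonium per mole of pHBA. Make this your acceptance test. It should be close to 1, and a much higher value calls for repurification or dilution.
6. Prepare medium containing 45 mM pHBA and 50 mM glucose. Predict final ammonium as R × pHBA plus the controller's net addition. Budget 0.6 per pHBA for that until you have your own figure. At R = 1.1, this predicts a tolerable 77 mM.
7. Program small pulses so that no vessel reaches 20 mM pHBA, since large doses can convert incompletely.
8. Sample for PDC, which should nearly match the moles fed, and treat rising protocatechuate or pHBA as stress.

The evidence for this workup is limited, and organic inhibitors may contribute alongside ammonium. Confirm conversion in one vessel before committing the whole array.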